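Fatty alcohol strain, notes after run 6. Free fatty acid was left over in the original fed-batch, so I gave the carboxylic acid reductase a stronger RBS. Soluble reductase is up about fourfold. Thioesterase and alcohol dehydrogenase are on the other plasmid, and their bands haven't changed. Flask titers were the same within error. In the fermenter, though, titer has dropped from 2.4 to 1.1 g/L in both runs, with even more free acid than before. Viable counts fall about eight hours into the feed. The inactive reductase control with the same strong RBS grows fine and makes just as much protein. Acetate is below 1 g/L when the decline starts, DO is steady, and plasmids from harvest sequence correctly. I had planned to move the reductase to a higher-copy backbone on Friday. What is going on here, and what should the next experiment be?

The likeliest explanation is that the reductase now outruns the alcohol dehydrogenase, and fatty aldehyde is killing the cells. The healthy inactive control points to catalysis rather than protein burden. Dying cells can't supply ATP and NADPH, and excess aldehyde can be oxidized back to acid, so leftover acid can mean too much reductase as well as too little. The flasks probably never sustain enough flux to show it. The runner-up is that the reductase drains those cofactors directly. Higher copy would worsen either, so I'll shelve Friday's cloning and test less reductase and more dehydrogenase separately.

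1. I'll check any retained samples for aldehyde by GC-MS, comparing the original and strong RBS runs. A negative won't settle it, because aldehydes are easily lost in storage.
2. I'll build a strain with less reductase activity than the original, using a weaker RBS or a variant with slower kinetics. If it grows normally and roughly holds flask titer, it earns a fermenter run even with more leftover acid. Only that run will tell whether the original was already too fast.
3. I'll give the dehydrogenase a stronger RBS in the strong reductase strain, then confirm that its lysate activity rises and reductase levels hold.
4. I'll run both strains against the current one on the same feed, with the original as a reference if a vessel is free. Samples at 0, 4, 6, 8, 10 and 12 hours into the feed, plus harvest, will cover viable counts, acid, aldehyde and alcohol. Whole broth needs extracting immediately into cold ethyl acetate with an internal standard, since aldehyde stays with the cells and keeps reacting. I'll also quench separate samples for ATP and NADPH.

If aldehyde rises before viability falls, and extra dehydrogenase prevents both, that confirms it. If aldehyde stays high, I'll try another enzyme with good activity on these chain lengths, such as Ahr. If aldehyde stays low while ATP or NADPH drops ahead of the decline, cofactor drain is the better explanation, and I'll reduce reductase expression. For an NADPH shortage, an NADH-dependent dehydrogenase would also ease demand, whereas more of an NADPH-dependent one could backfire.

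The fallback is the original RBS, which already gives 2.4 g/L, unless the slower strain beats it in repeat fed-batches. From there I could turn down the thioesterase so that acid arrives no faster than it can be reduced. I'd try about twofold more reductase only if the extra dehydrogenase keeps aldehyde low and the cells viable.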